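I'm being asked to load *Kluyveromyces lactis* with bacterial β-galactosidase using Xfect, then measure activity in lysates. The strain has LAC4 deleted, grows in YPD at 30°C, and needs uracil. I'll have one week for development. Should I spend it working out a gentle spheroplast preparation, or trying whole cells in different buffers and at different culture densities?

This yeast's own lactase would normally be the first worry, but the deletion removes that background.

The first option rests on an inference from dimensions: the cargo is huge, so the enclosure must be what limits entry. Such inferences can fail once a carrier is involved, because what excludes a free molecule needn't exclude a delivered one. One can then perfect a way around something that was never the bottleneck. I could spend my week tuning wall digestion, finish with fragile cells, and never touch the variables that control uptake.

In *Saccharomyces cerevisiae* and *Candida utilis*, Xfect brings this same 465 kDa enzyme into whole cells about as effectively as into spheroplasts. In *C. utilis*, the real gain comes from early-log cells in salt-free MES, at well over twice the activity of the usual PBS method. Since nobody knows how the enzyme crosses the wall, I can only suspect that *K. lactis* behaves likewise.

That's enough to choose the second option. I'll harvest below OD600 1 and again at mid-log, and suspend each harvest at 4 × 10⁷ cells per mL in either PBS or unsalted 10 mM MES, pH 6.0. Each gets 4–5 µg of complexed enzyme for an hour, then five minutes in 1% trypsin at 37°C to remove surface cargo. I'll also assay free enzyme in both buffers. Real delivery should show as activity above a no-peptide control, and if I get a useful amount, the walls stay on.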